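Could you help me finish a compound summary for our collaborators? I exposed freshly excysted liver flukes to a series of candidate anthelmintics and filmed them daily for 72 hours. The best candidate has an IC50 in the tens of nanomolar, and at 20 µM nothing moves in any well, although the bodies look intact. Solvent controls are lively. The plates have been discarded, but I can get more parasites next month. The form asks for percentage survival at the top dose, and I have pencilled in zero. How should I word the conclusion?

Replace that zero with "not determined", and give the number moving out of the number observed. Your conclusion should read, "The compound potently inhibits juvenile motility; lethality has not been tested." Flukes can lie completely still yet remain alive for days, even at roughly a thousandfold above the motility IC50. Evidence on how often this happens is limited, so there is no correction factor to borrow.

More filming alone will not answer the question. Next month, extend the assay as follows.

1. Include solvent wells and a killing control, such as 40 µM triclabendazole for 72 hours on a susceptible strain.
2. Straight after the last video, rinse those same flukes three times in phosphate-buffered saline at 37°C.
3. Give them 20 minutes in the dark at 37°C with fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL).
4. Image both channels, confirming green solvent controls and red killing controls.
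5. Report green-only flukes as a percentage of all those examined, with counts and replicates. Red-only flukes are dead, and uncertain ones get their own column.

Use "flukicidal" only if staining confirms death.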